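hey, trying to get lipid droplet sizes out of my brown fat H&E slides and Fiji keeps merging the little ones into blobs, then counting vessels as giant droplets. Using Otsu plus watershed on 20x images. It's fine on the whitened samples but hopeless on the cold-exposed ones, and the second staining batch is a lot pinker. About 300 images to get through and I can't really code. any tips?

I'd swap Otsu for ilastik, which is free and needs no coding. A global threshold loses the thin walls between small droplets, and watershed can't put them back.

In Pixel Classification, load about ten images covering both staining batches and all conditions. Paint a few strokes each for droplet, cytoplasm, nucleus and blood cells, concentrating on the walls between touching droplets. Training on both batches usually handles the pinkness. Then batch export probability maps.

In Fiji, set the scale, threshold the droplet channel at about 0.5 probability, watershed, and run Analyze Particles, starting with a minimum of 2 µm² and circularity of 0.5 to 1, excluding edges. Empty vessels look like droplets, so delete survivors by hand, since a size cap would also remove real whitened droplets. Capture the steps with the macro recorder and paste them into Batch Macro under the Process menu.

Before running all 300, zoom in on a cold sample. If you can't see the walls yourself, software won't either. In that case, reimage at 40x or report lipid area fraction, which doesn't care about merging. Perilipin 1 staining is the fallback if you really need sizes.

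Check five fresh images against hand measurements, and summarize per mouse, because droplets aren't independent replicates.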